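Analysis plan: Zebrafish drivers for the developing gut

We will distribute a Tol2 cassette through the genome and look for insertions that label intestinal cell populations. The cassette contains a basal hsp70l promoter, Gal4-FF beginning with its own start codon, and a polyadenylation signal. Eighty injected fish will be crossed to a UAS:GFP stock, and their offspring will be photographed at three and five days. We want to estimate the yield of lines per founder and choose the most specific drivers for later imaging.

We will run a standard enhancer trap screen and retain Gal4-FF.

Activator strength needs special attention when Gal4 lacks a start codon and is produced only as a fusion to a trapped protein. In that design, Gal4-FF can give no lines from a small screen, probably because a weak fusion at endogenous levels escapes detection. Gal4-VP16 is then the default, and weaker activators should be compared with it before founders are raised. Our cassette supplies its own start codon, so it makes free Gal4-FF, which works well. No activator comparison is needed.

1. We will inject plasmid and transposase mRNA at the one-cell stage. A sample of UAS:GFP embryos will receive the same mix to confirm that the cassette is active.
2. We will raise healthy injected fish and cross each to the reporter stock. Because germlines are mosaic, we will aim to examine at least 100 offspring per founder. Founders with fewer will be crossed again.
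3. We will image with fixed settings and record every labeled tissue. Reporter-only larvae will serve as controls for gut autofluorescence, and larvae will be kept at constant temperature to avoid inducing the promoter.
4. We will raise each distinct pattern separately and outcross it. With a homozygous reporter parent, a single insertion should label about half of the offspring.
5. We will map retained insertions by inverse PCR and confirm that each segregates with its pattern. An in-frame fusion is not required, because this cassette responds to nearby enhancers.
6. We will report independent lines divided by founders fully screened, both overall and for the gut. The proportion of founders yielding any line will be given with an exact binomial 95% interval.
7. We will rank gut lines by specificity, brightness and consistency over two generations, and check their carriers for normal growth and fertility.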